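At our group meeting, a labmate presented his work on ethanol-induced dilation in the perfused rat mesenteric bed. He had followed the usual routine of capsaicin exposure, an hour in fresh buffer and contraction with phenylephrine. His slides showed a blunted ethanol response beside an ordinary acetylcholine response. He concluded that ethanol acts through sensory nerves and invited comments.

I agreed at first, but I was wrong to trust total acetylcholine relaxation. Within an hour, calcitonin gene-related peptide discharged by capsaicin can virtually silence stimulated endothelial nitric oxide (NO) production, and prostanoids conceal the loss. He needs to isolate NO relaxation in parallel beds, using 100 nM acetylcholine with 10 µM indomethacin and 70 mM KCl, before and after treatment. He should also check whether capsaicin still blunts ethanol dilation, relative to vehicle, under indomethacin plus 100 µM nitro-L-arginine. Until then, either nerves or endothelial NO could explain his slides.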